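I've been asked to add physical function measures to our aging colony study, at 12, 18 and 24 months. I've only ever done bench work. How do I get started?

Assuming these are mice, I'd start with grip strength, rotarod and open field activity, plus body weight. Get the tests added to your animal protocol, ask your behavior core or veterinary staff for training, and practice on spare animals until your readings agree across days.

For grip strength, let the mouse grasp the meter's bar, pull it back horizontally at a steady speed, and average three to five pulls a minute apart. For rotarod, give a training day, then run three trials accelerating from 4 to 40 rpm over five minutes, with 15 minute rests. For open field, record distance traveled over ten minutes in a dimly lit arena about 40 cm square.

Run open field first and rotarod last, on separate days. Allow 30 to 60 minutes to settle in the room, clean between animals, and keep the time of day and handler constant, with groups blinded. Aim for about 15 per sex and group at 24 months, enrolling extra because a quarter to a half may die by then, depending on strain.

If equipment is scarce, an inverted grid hang over padding is cheap, although it penalizes heavy mice. Score how they hold on too, since keeping still, hooking the hind paws or wrapping the tail may hide weakness. A clinical frailty index is better if overall health is the main question. Before each session, note tumors, sore feet and cataracts, since these can masquerade as declining strength or coordination.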